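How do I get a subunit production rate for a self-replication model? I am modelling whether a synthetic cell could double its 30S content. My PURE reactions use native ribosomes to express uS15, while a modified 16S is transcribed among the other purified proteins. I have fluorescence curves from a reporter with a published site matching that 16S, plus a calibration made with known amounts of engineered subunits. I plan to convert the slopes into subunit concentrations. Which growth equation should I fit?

Before fitting anything, establish whose activity those slopes represent. Your calibration credits all fluorescence to new subunits. Native ribosomes may contribute, and because subunits built from unmodified parts are less active, a little native translation can look like substantial production. Your doubling estimate would then be too optimistic.

Measure three outputs alongside no-16S blanks: native ribosomes with your reporter (A), native ribosomes with a normal Shine–Dalgarno reporter (B), and engineered subunits alone with your reporter (C). You want low leak, A/B, and high discrimination, C/A. Depending on the lab, published sites leak anywhere from undetectably to about 10%, for unknown reasons, so only your own measurement will do.

If A is at background, keep your data. If not, consider rerunning with the standard strong Shine–Dalgarno and the anti-Shine–Dalgarno both complemented, maintaining antiparallel pairing and spacing, with bS1 added. Leak can reach the assay floor of about 2%, but retest and recalibrate. You need only native ribosomes to ignore the reporter, although your model should allow new subunits to translate uS15 too.

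Choose an equation once the complete reaction minus 16S template reads as background.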